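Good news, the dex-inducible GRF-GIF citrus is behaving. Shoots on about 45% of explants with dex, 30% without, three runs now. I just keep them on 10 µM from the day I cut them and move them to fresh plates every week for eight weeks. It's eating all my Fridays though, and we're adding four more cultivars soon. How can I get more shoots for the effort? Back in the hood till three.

I'd try transferring every two weeks, and stopping dex after four. Citrus explants are commonly subcultured every two to four weeks, and dex is fairly stable in plates, so you can probably halve the work without losing much.

On the next run, split one batch between your current routine, fortnightly transfers with 10 µM throughout, fortnightly with dex for only the first four weeks, and fortnightly without dex. Around 50 explants each, over several plates, will reveal a large loss, though not a small one. Count rootable or graftable shoots per hour of hood time, since prolonged GRF-GIF activity can hamper normal shoot development.

Your 30% without dex is worth a look too. It could be normal regeneration or a leaky fusion, and explants without the construct will tell you which. Either way, if material is plentiful, cutting half as many again gives you the same number of responding explants with no dex at all.

For the four new cultivars, start with fortnightly transfers, with and without 10 µM, and only optimize those that struggle. Stubborn ones may gain most from dex. Go back to weekly moves wherever you see browning or Agrobacterium overgrowth, and stagger the cultivars so only half are due each Friday.

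If you're transferring today, leave a few healthy plates until next week and the test is already started.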